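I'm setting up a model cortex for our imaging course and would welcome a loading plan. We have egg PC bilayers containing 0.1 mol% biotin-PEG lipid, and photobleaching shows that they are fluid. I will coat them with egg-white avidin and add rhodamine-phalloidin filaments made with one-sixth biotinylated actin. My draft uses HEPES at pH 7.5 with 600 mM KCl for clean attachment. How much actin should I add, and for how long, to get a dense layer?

Loading in high salt is the usual way to discourage sticking, but it assumes that biotin capture carries on unaffected. On avidin, your 600 mM KCl risks a sparse layer. Avidin is positive at this pH and pulls negatively charged actin towards its binding pockets. Salt screens that pull, and biotin cannot bind a pocket it never reaches.

Load at 50 mM KCl instead. After saturating with avidin and rinsing, add roughly 10–100 nM actin through a cut tip. Give each addition ten minutes, and expect coverage to level off after two to five. Wash with five to ten chamber volumes at 50 mM, then confirm that TIRF shows motionless lines in your imaging buffer.

Test specificity in a second chamber using unbiotinylated filaments. If many stay bound, change to neutravidin, which loads at low or high salt.

The evidence is mostly qualitative, concerns mainly 50 mM and 1 M, and does not establish specificity. If you want an intermediate concentration, first compare coverage and controls across a short salt series.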